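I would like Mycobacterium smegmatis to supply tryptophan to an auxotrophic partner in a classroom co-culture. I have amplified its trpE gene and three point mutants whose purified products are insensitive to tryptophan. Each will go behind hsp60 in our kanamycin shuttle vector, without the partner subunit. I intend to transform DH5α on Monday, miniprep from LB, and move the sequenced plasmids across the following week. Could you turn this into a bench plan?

Make one major change: electroporate the three mutant ligations straight into M. smegmatis and verify them there. Only the wild type should depend on DH5α.

The hsp60 promoter works in E. coli, where TrpE that ignores tryptophan could drain chorismate or make excess anthranilate. You may get no correct mutant clones, however many colonies you pick. Neither LB nor leaving out the partner subunit is dependable protection.

1. Have electrocompetent M. smegmatis ready before Monday.
2. Clone directionally or dephosphorylate the vector, because empty clones take days to weed out. Include a vector-only ligation.
3. Desalt the ligations into water. Pulse most of each into M. smegmatis in a 0.2 cm cuvette, starting at 2.5 kV, 25 µF and 1,000 Ω.
4. Let the cells recover, then plate everything on 25 µg/mL kanamycin, since ligations transform far less efficiently than minipreps. Allow three to five days.
5. Screen by PCR with one primer in the vector and one in trpE. This checks orientation and ignores the chromosomal copy. Screen more colonies if the vector-only plate is crowded.
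6. Amplify the promoter and whole insert from positives, then digest and sequence the products. Rescuing the plasmids into E. coli would bring back the original risk.
7. Before starting the co-culture, test the strains in tryptophan-free medium. The mutant alleles are dominant and should lower susceptibility to fluoro-anthranilate, while the wild-type construct should resemble empty vector.

The evidence behind this advice is thin. Toxicity is inferred, and applying it to M. smegmatis is an extrapolation. You can check by putting a little of each ligation into DH5α. Recovering only the wild type suggests selection against your mutants, and any rare mutant clone needs full sequencing because it may be inactivated. If the wild type fails too, examine your ligation and cells first.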